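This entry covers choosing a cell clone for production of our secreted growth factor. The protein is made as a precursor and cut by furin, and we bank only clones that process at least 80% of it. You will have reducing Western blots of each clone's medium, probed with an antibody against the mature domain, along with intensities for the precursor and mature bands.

1. Blot and Coomassie-stain dilutions of purified, partly processed protein. Forms sharing an epitope can blot unequally, so raw percentages could pass the wrong clone. Evidence for this bias is limited, so measure ours.
2. Using linear readings, calculate each form's response as blot intensity × sequence-calculated mass ÷ stain intensity. The stain estimates amounts independently of the antibody.
3. Spike the reference into denatured medium, because the responses must hold there too.
4. Divide each clone's bands by their responses before applying the cutoff, because it refers to shares of molecules.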